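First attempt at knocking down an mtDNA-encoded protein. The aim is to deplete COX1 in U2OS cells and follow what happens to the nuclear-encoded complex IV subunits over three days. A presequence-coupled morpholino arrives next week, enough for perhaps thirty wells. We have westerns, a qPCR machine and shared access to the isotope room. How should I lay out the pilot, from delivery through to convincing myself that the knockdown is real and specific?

I'd establish delivery first, using mitochondrial translation labelling as the readout, because existing COX1 protein can linger for days after synthesis stops.

1. Rehearse the labelling this week. Incubate cells in methionine-free medium with 100 µg/ml emetine for 10 minutes, then add about 200 µCi/ml 35S-methionine for an hour. A control with 100 µg/ml chloramphenicol should lose the bands. Check that one well of a 12-well plate gives enough signal.
2. Spend eight wells on delivery, testing four doses in duplicate. The presequence handles mitochondrial targeting, but don't assume it gets the conjugate into cells. Try 0.5, 1, 2 and 4 µM conjugate with an endosomal delivery reagent such as 2 µM Endo-Porter, and label at 24 hours. Choose the lowest dose that cuts COX1 synthesis by roughly 80% while sparing the other products.
3. Use twelve wells for three independent time courses, harvesting at 24, 48 and 72 hours, with a fourth well labelled at 72 hours to check that the block holds. Include mock, chloramphenicol and presequence-coupled control morpholino wells. Order that control now, ideally against a site about 200 nucleotides into COX1, where it should bind but spare translation.
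4. Blot for COX1, COX2, COX4I1, COX5A and a late subunit such as COX6A, with SDHA and total protein as references. Expect uneven losses, since COX4I1 and COX5A can persist unassembled. Warm samples at 37°C, as boiling aggregates COX1.
5. Use three wells at 24 hours for qPCR of COX1, COX2, ND1 and a nuclear reference on DNase-treated RNA, plus mtDNA copy number. Although morpholinos don't cleave RNA, one blocking the COX1 5′ end can strongly and selectively lower that mRNA, possibly because it is less stable untranslated, so don't mistake this for toxicity. Check it in U2OS against your control conjugate, as results with ribosome inhibitors are mixed and chloramphenicol may not do the same. Unchanged mRNA doesn't mean the block failed.
6. Keep seven wells for redosing or trying electroporation if delivery fails.

I'd be convinced by selective loss of COX1 synthesis followed by falling COX1 protein, with NDUFB8 and UQCRC2 initially preserved and an inactive control conjugate. If every labelled band fades, lower the dose and check membrane potential with TMRM. For publication, add a second, non-overlapping morpholino within roughly the first 40 nucleotides.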